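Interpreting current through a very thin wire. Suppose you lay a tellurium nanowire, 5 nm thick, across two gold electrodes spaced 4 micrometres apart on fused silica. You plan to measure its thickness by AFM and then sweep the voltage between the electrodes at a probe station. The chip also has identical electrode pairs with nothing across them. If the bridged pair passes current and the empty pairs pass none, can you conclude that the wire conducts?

The signal in this arrangement comes from charge travelling sideways between two electrodes, across micrometres of insulating surface. The relevant distance is therefore the electrode spacing.

Thin samples do cause trouble in conductive AFM, where a tip presses on an object lying directly on a conductive substrate. There, insulators can be indistinguishable from conductors at tip heights below about 20 nm. Labs get different results, some with much lower limits, so anyone using that geometry should check an insulator of matching height on their own equipment.

Your wire lies on fused silica, and the AFM only measures its thickness. No tip sits just above a conductive substrate during the electrical measurement, so the 5 nm figure gives no reason to distrust the current. The empty pairs also test whether the chip and cabling pass measurable current without a wire.

Run the usual current–voltage sweeps over the same range on bridged and empty gaps, and use the image to confirm that the wire alone spans its gap. With current confined to the bridged pair, conclude that the nanowire conducts.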